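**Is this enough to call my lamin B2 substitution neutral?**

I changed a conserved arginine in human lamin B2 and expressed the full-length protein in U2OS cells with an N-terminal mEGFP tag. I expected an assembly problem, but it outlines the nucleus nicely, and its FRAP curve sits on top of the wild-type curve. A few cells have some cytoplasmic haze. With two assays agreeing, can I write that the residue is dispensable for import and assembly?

**Best answer**

Most people would bleach more cells and tighten the error bars. That won't settle it, because lamin B2 is farnesylated at its CaaX motif. The lipid can pin a poorly assembling protein to the envelope, giving both a normal rim and slow recovery. Your assays share a blind spot, and the first step below is what removes it.

1. Build four constructs: wild type and mutant, each with the CaaX cysteine either intact or replaced by serine. Add free mEGFP as a mobility reference.
2. Express them at similar levels in U2OS. Judge each mutant against the wild type with the same tail, because even normal lamin targets the rim less well without its lipid.
3. Count about 200 cells per construct at both 24 and 48 hours, as nuclear accumulation is gradual. Call a cell nuclear or cytoplasmic if at least 75% of its signal is there, and mixed otherwise.
4. Bleach rim, nucleoplasm and cytoplasm separately, and compare like with like. The mobile fraction is (plateau − postbleach)/(prebleach − postbleach). For a circular spot of radius w and recovery half-time t, the diffusion coefficient is roughly w²/(4t).
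5. Incubate purified protein at 0.1 mg/ml in physiological buffer for an hour, then spin at 12,000 g for 20 minutes. Compare the soluble fraction with wild type and a known nonpolymerizing mutant, remembering that aggregates pellet too.

A defect seen only in the serine background suggests that the anchor was compensating. Cytoplasmic buildup could mean poor import or poor retention, and endogenous lamins could still cover for the mutant in either background.

Support for this masking is limited to a fly B-type lamin, so these constructs are how you find out whether it applies to yours. Until then, write that you detected no difference in the farnesylated protein and that anchoring could hide one.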